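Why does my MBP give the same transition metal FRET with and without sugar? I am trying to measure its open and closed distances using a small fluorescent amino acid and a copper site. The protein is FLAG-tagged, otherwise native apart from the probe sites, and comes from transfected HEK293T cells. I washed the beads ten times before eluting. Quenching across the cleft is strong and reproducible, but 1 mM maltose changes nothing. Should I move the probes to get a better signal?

Leave the probes where they are, because your protein is probably closed in both tubes. With its native pocket, MBP from these cells can retain what appears to be a host ligand, possibly glycogen. Further washing or ion exchange is unlikely to help, even though maltose binds with only micromolar affinity. Calling your buffer reading open could make that distance about 8 Å too short.

Make the W340A mutant to loosen binding. Its maltose Kd is about 280 µM instead of 2 µM, so raise your maltose to about 10 mM. By occupancy = [L]/(Kd + [L]), that fills 97% of sites, while your current concentration would fill 78%.

Build a second pair behind the hinge and titrate both. Measure donor fluorescence with and without copper, correcting with protein lacking the copper site. Accept the open assignment once cleft efficiency rises and hinge efficiency falls, saturably and by roughly the expected amounts.

This explanation rests on little evidence, and the ligand has not been identified. Restored switching in your mutant is the practical check.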